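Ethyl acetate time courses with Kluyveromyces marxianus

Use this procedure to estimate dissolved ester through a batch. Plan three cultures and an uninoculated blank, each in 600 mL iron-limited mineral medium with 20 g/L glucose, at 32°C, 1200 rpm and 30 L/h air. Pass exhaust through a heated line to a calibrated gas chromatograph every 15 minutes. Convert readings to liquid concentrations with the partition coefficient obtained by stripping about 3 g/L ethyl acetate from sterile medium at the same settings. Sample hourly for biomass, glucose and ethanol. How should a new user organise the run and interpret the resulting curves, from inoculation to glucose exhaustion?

I first wonder whether a coefficient measured in sterile medium will hold once ethanol accumulates, since a co-solvent could retain extra ester. However, 20 g/L glucose can give at most about 10 g/L ethanol, roughly 0.4 mole percent, and this aerated culture should make much less. I'd expect a shift of a few percent at most, too little to alter the interpretation.

Could the exhaust lag behind the liquid? At 30 L/h, a typical headspace turns over in a minute or two, stirring is vigorous, and the heated line prevents condensation. With a liquid/gas coefficient of roughly 100, stripping has a half-life near 1.4 hours, so 15-minute readings should follow the changes well.

I'd therefore run it as written. I'd calibrate the chromatograph, obtain the coefficient from the exponential stripping decay, confirm the airflow and record baselines before inoculating. I'd then keep the settings constant, seal and chill the hourly samples, log the volume removed and check that the blank stays flat. I'd expect little ester initially, then a rise as iron limitation develops and growth slows, probably with some ethanol. Multiplying each gas concentration by the liquid/gas coefficient gives a sound estimate of dissolved ester. Its peak marks where net production equals stripping, and the decline around glucose exhaustion reflects continued stripping, possibly with some consumption. For total net production, I'd add the ester still dissolved to the time integral of exhaust concentration multiplied by gas flow.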